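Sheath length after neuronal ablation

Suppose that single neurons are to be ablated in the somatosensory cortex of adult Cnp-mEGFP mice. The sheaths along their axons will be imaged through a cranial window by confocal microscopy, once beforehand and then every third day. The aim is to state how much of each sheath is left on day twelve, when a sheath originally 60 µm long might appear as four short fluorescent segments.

Search each gap for faint membrane before subtracting it. Bright remnants may be joined by thin strands that confocal imaging can miss, so summing the segments alone can exaggerate loss. Before the series, reimage a few fragmented sheaths with more power or averaging, accepting only strands that exceed nearby background and follow the sheath in single slices. If none appear, try two-photon imaging, which may detect more, and adopt it only if it adds meaningful length. Use whichever settings reveal connections from baseline onward, and include every connection in the day-twelve length.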